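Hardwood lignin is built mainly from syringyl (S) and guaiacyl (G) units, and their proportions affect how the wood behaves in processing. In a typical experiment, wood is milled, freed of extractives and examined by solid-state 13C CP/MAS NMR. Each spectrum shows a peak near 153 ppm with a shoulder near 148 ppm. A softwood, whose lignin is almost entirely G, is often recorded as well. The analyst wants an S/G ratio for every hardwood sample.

Obtain the ratio by constrained peak fitting. Scaling the softwood spectrum to the 148 ppm shoulder and subtracting it ranks samples roughly correctly, but it about halves S/G and compresses its range. The probable cause is softwood's own shoulder at 153 ppm, which takes real S signal away with it.

Place an S peak at 153 ppm and G peaks at 148.5 and 146.5 ppm, together with any overlapping neighbors. Begin with pseudo-Voigt lines that are 90% Gaussian. Refine them on one representative spectrum, allowing positions to move only about 0.1 ppm. Then lock positions, widths and shapes, and fit all samples with only the amplitudes free. The fitted areas give S/G = A(153) / [A(148.5) + A(146.5)].

Repeat about seven times, with starting Gaussian fractions from 90% to 10%, and report the mean and standard deviation. That spread describes fitting sensitivity rather than accuracy. The evidence comes from poplar and results are mixed between laboratories, so check several samples by HSQC NMR, which is itself semi-quantitative.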